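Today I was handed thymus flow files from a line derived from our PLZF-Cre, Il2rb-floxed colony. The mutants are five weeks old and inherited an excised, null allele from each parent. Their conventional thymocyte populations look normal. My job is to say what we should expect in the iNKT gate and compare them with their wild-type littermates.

Most people would predict severe iNKT depletion and simply compare counts between genotypes. I would hesitate if Cre had to remove the gene during development, because late, partial excision and leftover CD122 can preserve normal populations. These mice inherited two null alleles, however, so their thymocytes never had receptor to lose. The usual prediction stands. I expect far fewer iNKT cells, especially stage 3/NKT1 cells, and I will go straight to comparing absolute numbers with littermates, since NKT2 and NKT17 percentages can rise even as their numbers fall.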